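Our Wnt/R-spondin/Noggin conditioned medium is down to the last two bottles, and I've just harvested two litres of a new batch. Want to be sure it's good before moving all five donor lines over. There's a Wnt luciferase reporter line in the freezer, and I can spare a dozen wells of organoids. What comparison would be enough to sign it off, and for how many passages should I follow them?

A reporter assay plus three passages alongside the old batch is enough. One passage can mislead, because organoids coast for a while on weak medium.

Thaw the reporter now and let it recover for a passage. Test both batches in triplicate as twofold dilutions from 50% down to about 3%, with unconditioned medium as the blank and serum matched throughout. Read after 18 to 24 hours. I'd accept roughly 80% or more of the old batch's activity, judged below the plateau, where differences show. The reporter won't assess Noggin, so you still need the organoids.

Split your twelve wells between two donors and two batches, with three wells each, and include your fussiest line. Seed equally, use the same matrix lot and split ratio, and photograph on the same day of each passage. Sign it off if organoid number, size and appearance remain comparable through passage three. Progressively smaller, darker or thicker-walled organoids suggest weak medium. If it's only slightly weak, try 60 to 65% instead of the usual 50%, but remake it if growth still lags.

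Reserve enough old medium for the comparison, and freeze the new batch in aliquots you'll use within a week or two. Test a thawed aliquot, since that is what all five lines will actually receive.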